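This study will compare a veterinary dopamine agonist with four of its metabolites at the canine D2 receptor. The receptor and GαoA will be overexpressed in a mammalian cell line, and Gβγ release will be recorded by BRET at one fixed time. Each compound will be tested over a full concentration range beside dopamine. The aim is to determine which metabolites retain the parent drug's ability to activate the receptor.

**Expectation.** Very weak agonists can produce dopamine-sized GαoA responses when D2 is overexpressed. Amplification through efficient coupling is the leading explanation, ahead of the alternative that these ligands have higher intrinsic efficacy at GαoA. We anticipate similar curves with the canine receptor, in which case a metabolite could lose much of its efficacy without losing height.

**Assay check.** Because findings are inconsistent across laboratories, we will titrate dopamine and the weak partial agonist aripiprazole to about 10 µM. These controls and all test compounds will also be run in arrestin recruitment with added GRK2, at the same read time.

**Estimation.** We will fit vehicle-corrected curves and report potency separately from the maximum, which will be scaled to dopamine within each assay. Full GαoA activation paired with low recruitment will not in itself be called bias.

**Decision rule.** If aripiprazole is plainly submaximal at GαoA, we will interpret reduced plateaus normally, using arrestin to separate compounds that still equal dopamine. Otherwise, we will judge retained efficacy by comparing each metabolite's arrestin maximum with the parent's.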